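A little magnesium can overturn a claim of calcium regulation. Transporters in negatively charged vesicles can stop working in low-salt buffer when calcium is removed, probably because the membranes need doubly charged ions. Magnesium serves just as well. Testing an ingredient against nothing, in any field, credits it with whatever a substitute would have done.

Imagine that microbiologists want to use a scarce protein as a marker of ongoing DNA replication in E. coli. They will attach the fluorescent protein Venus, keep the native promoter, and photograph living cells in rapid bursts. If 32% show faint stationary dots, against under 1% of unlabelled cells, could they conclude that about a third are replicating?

Unlabelled cells are the buffer with neither ion. Missing from the plan is the magnesium: a fluorescent molecule with no reason to visit the copying machinery. Without it, dots unrelated to replication could be counted as active forks.

Venus by itself, made in small amounts, can produce such dots in about 30% of cells, just where forks are expected. The reason is unknown and laboratories' results are mixed, so the team should check a strain making only Venus from the same expression signals. A useful marker must clearly exceed that strain, and lose its excess in non-growing, stationary-phase cells. Tagged replication proteins of known copy number should then show how many molecules a detectable dot requires. Until then, 32% is not even a minimum.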